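Can a control be partly a treatment? Fly researchers silence neurons with tetanus toxin and use an inactive form for comparison. That form can itself blunt larval pheromone attraction, for reasons still uncertain, so only animals expressing neither reveal the whole deficit. Whatever a control already loses goes uncounted.

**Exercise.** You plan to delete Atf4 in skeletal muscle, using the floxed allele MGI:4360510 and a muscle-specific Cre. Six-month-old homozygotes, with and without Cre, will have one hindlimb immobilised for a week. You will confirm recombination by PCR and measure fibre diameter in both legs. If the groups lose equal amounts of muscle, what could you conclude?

**Solution.** The comparison has no unaltered group, so any deficit common to both sides cancels. The unrecombined allele stands where the inactive toxin stood, and equal wasting could mean that both groups lack ATF4. Calling the protein irrelevant would be unjustified.

Whereas the fly control is only partly impaired, MGI:4360510 has been found to be null without Cre, because its cassette disrupts the first splice donor. Muscle is probably affected, though direct evidence is lacking. Sequence the insertion junctions, then compare ATF4 in thapsigargin-treated muscle cells from Cre-negative homozygotes and wild-type littermates. Divide the homozygote's background-subtracted, loading-normalised signal by the wild type's. A ratio near zero means that you have a whole-body knockout, and need another validated allele or muscle-targeted knockdown.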